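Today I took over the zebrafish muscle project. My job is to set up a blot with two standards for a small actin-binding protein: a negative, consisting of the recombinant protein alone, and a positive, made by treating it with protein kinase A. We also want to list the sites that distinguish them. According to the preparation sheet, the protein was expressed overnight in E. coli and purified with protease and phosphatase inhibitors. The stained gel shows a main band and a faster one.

What catches my eye is the pairing of a bacterial host with phosphatase inhibitors. E. coli kinases can put phosphate on serine, threonine and tyrosine in a foreign protein that has no kinase domain, and this buffer may have preserved it. Our negative could be positive. The evidence for this is narrow and gives me no idea of the odds, so I have to look.

1. Before labelling any tube, I will probe untreated protein with phospho-antibodies and have its spectra searched for all three modified residues. Everything else rests on this baseline. Phosphopeptides or phosphatase-sensitive staining mean real phosphate. If nothing shows, routine controls are enough.

2. Each band gets its own analysis, because the faster one is not necessarily bare.

3. Both standards must come from a single preparation, as the background could differ between purifications.

4. If the negative needs cleaning, I will try lambda phosphatase and measure again. Removal can be incomplete, and alkaline phosphatases may do nothing visible. I cannot dismiss a stubborn signal as nonspecific or call that material unphosphorylated. The phosphatase must be removed or inhibited before I make the positive.

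5. To prove that protein kinase A adds something, I would ideally follow gamma-labelled radioactive ATP, with controls omitting substrate, omitting kinase and substituting inactive kinase. Bacterial phosphate carries no label.

6. On the blot itself, I will define R as unsaturated phospho-signal divided by substrate amount and report R(complete) − R(no kinase). The difference has to repeat and depend on ATP and active enzyme.

7. I will send both standards for mapping together. Only new or increased sites belong to the kinase, and I will test whether mutating them cuts new labelling. Sequence we fail to cover stays unassigned. Nor will I assume that the fish uses any bacterial site simply because a predictor likes it.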